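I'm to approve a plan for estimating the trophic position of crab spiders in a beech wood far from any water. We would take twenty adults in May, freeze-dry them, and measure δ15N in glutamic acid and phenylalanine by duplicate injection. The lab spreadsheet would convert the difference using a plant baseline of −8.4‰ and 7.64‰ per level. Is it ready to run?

Most people would worry about algal protein shifting the baseline, but there's no water nearby to supply it.

I'm less comfortable with one increment serving for every animal in the chain. A figure measured in one group builds in that group's physiology, and makes any other seem more similar than it is. Respiratory inhibitor doses taken from human cells can leave mouse cells still consuming oxygen, possibly because the drug's target differs slightly.

Our borrowed figure is 7.64‰, and the animal it doesn't fit is the spider. From the little feeding evidence available, spiders add only about 1.9‰. The spreadsheet would count their whole step as a quarter, so a spider eating herbivores would score 2.25, and we might start inventing stories about pollen feeding.

The sampling can stand, but the formula must restore that 0.75 by treating the spider step separately. I'll enter TP = 2 + (difference + 8.4 − 1.89)/7.64. I'll also add prey samples, score them with the ordinary equation, and check that the spiders sit about one level above their diet.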